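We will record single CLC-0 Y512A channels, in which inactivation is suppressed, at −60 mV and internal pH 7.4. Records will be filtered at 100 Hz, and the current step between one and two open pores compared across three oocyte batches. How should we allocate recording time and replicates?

Comments: A process labelled suppressed may persist, and matters if the readout accumulates it. Uninduced yeast can stain fully on colony blots, probably because leaked protein builds up. Y512A likewise still inactivates often, and its briefer slow closures inflate fast-gate closed time, so kinetic work needs a 50 ms cutoff or C212S.

That error requires zero-current time to enter the result. Your measurement is the spacing between two conducting levels, which time spent shut cannot change. Proceed normally.

1. Record until both open levels are well sampled.
2. Measure their spacing from fully resolved dwells, giving one value per patch.
3. Spend the remaining time on several patches per batch, and report variation within and between batches.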